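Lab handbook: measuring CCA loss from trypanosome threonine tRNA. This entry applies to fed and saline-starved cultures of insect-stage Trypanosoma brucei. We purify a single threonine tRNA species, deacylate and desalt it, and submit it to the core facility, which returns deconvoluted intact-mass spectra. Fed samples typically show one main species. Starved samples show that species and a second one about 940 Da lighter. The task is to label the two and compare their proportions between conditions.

Assign the lighter species as tailless and the heavier one as intact. Size-based labeling is unsafe when these molecules are separated on an 8% polyacrylamide/7 M urea gel, where the CCA-less form runs above the intact form and the bands need an end test. Here the readout is molecular mass. Gel mobility plays no part, and removing nucleotides always makes a molecule lighter, so the ordinary interpretation holds without ligation or enzymatic repair.

1. Locate the main species in the fed sample and compare it with the expected mass of the mature tRNA, including its modifications. This provides the intact reference.
2. Subtract the mass of the lighter species from that reference. Loss of two cytidine nucleotide residues, at about 305.2 Da each, and one adenosine nucleotide residue, at about 329.2 Da, totals about 939.6 Da. Agreement within the instrument's tolerance supports loss of the whole tail.
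3. Look for species about 329 and 634 Da below the reference. These correspond to the loss of one or two terminal nucleotides. Record them separately so that partial trimming is not confused with complete removal.
4. Group each species with its salt adducts and modification variants. Sodium adds about 22 Da, potassium about 38 Da and a methyl group about 14 Da. Ignoring these peaks can make a difference in desalting look like a difference in abundance.
5. Integrate each group using identical deconvolution settings for all samples, because processing choices affect peak areas.
6. Calculate tailless / (tailless + intact). If partial tails are appreciable, add them to the denominator and state that you have done so. Leave out tRNA halves, which are products of a different cleavage.
7. Compare fed and starved fractions across independent cultures, and report their spread. Describe the values as relative signal fractions unless you have calibrated the response with known mixtures, since ionization efficiencies may differ slightly.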